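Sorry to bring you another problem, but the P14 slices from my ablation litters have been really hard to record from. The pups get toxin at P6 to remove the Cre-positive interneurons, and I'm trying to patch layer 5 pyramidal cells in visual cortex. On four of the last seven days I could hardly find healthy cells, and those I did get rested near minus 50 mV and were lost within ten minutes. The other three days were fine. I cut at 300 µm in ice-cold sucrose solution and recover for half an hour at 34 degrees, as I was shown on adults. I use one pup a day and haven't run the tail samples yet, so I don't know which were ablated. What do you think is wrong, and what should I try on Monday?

My best bet is slice quality, with the adult protocol being marginal for pups or something in the prep varying between days. Ablation could also give this pattern, since losing interneurons can cause seizures and excitotoxicity, and four bad pups out of seven fits a Mendelian split. Run the tails before Monday and line them up with your recording days. If the bad days include unablated pups, suspect the prep. If they match the ablated pups exactly, suspect the ablation.

On Monday, use a known control, ideally alongside an ablated littermate in the same solutions. P14 cortex usually cuts well without sucrose, so I'd use ice-cold ordinary ACSF with 0.5 to 1 mM calcium and 4 to 7 mM magnesium. Make everything fresh, bubble for at least 20 minutes, and check for pH 7.3 to 7.4 and about 300 to 310 mOsm. Get the brain out within a minute, use a new blade, and advance slowly, around 0.05 to 0.1 mm/s. Keep your 30 minute recovery, check that the chamber really is at 32 to 34 degrees, then rest the slices for another 30 minutes at room temperature.

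Patch at least 50 µm deep, choosing cells whose apical dendrites you can follow toward the pia. A slightly wrong blocking angle severs layer 5 dendrites and can ruin a whole day. Glance at the hippocampus and thalamus too, because damage everywhere points toward the prep. If cells look good but fade after break-in, try a fresh aliquot of internal.

If only ablated pups are bad, add 1 to 2 mM kynurenic acid during cutting and recovery, and wash it out before recording. Watch the litters for seizures, and perfuse one ablated pup for NeuN and Fluoro-Jade staining to see whether the damage precedes slicing. If it does, record earlier or lower the toxin dose. If pyramidal cells are dying or missing, also check a Cre reporter at P6, since even faintly labeled cells could be direct toxin targets and may look negative by P14. If controls stay bad too, have an experienced colleague cut one with their own solutions.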